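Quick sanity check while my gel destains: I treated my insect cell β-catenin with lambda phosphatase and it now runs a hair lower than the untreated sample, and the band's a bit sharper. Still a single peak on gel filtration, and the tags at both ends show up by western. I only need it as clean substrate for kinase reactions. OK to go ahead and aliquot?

Yes, go ahead. A slightly faster, sharper band is just what you'd expect after removing the mixed phosphates added in insect cells. Both tags being present argues against clipping, and the single peak says it's still well behaved.

The one thing that matters for kinase reactions is leftover lambda phosphatase. If the gel filtration came after treatment, it should have removed the untagged enzyme, which is only about 25 kDa. If you used a bulky GST or MBP fusion, pass the pool over the matching resin first, or include 1 mM orthovanadate in your reactions.

Snap freeze single-use aliquots and store them at −80°C. Keep a little untreated protein for comparison, and include a no-kinase lane in the first experiment to set your baseline. If you're using GSK3, remember that it needs CK1 priming at Ser45, since any existing priming will now be gone.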